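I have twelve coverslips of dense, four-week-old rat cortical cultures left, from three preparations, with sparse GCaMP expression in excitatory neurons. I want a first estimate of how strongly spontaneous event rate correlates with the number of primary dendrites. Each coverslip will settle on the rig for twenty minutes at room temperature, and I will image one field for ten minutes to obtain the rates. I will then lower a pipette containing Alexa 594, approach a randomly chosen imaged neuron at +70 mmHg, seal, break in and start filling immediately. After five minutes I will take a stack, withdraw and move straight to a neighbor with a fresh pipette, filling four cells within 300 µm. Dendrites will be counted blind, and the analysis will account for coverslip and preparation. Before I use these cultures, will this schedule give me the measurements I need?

The rates will all be recorded before a pipette enters the bath, and that order settles a good deal. If I use an ordinary potassium-based internal solution, the stream leaving the tip at +70 mmHg will depolarize nearby cells and may set off bursts across a dense network. That would spoil any activity measured afterward, but I take only one recording per coverslip. All I need from the second, third and fourth neurons is their shape.

Could the earlier approaches change that shape? Strong, sustained depolarization can bead dendrites and alter spines. Here the exposure is brief and quickly diluted, and I am counting trunks that leave the soma of a mature neuron. Those are very unlikely to appear or vanish during the hour or so needed for four fills, and even a beaded trunk still counts as one.

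The dye also has an easy job. Five minutes might leave distal branches dim, but Alexa 594 is small and will fill the first few tens of micrometers well within that time. What spills during the approach does not cross intact membranes and disperses into the bath. Processes from an earlier fill may pass close to the next soma, but the stack lets me check which ones actually join it. Since each stack precedes withdrawal, tearing a cell as I pull away costs me nothing.

Room temperature will affect spontaneous activity, so my rates will describe that condition, with the same settling time for every coverslip. The tighter limit is numbers. At best I will have 48 cells, giving a 95% interval of roughly 0.3 on either side of a weak correlation. Failed fills will widen it, as will shared bursting that makes neighbors' rates alike. My analysis allows for that grouping, and such precision is acceptable for a first estimate, though it could not exclude a modest relationship.

I am confident that the schedule will deliver both measurements, and I will use the cultures as planned.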